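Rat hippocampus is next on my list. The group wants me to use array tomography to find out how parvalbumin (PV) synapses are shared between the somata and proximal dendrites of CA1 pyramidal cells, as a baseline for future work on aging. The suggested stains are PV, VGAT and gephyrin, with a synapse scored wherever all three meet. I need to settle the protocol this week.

I should define synapses without making gephyrin a condition, and measure marker coverage in both compartments before the main run. My reason comes from adult mouse barrel cortex, where a gephyrin rule on ultrathin sections costs somata a fifth to a third of their PV synapses and dendrites only a tenth or so. The balance there tilts falsely toward dendrites. Whether rat CA1 behaves likewise is unproven, so those fractions can't serve as my correction.

My starting definition will be a PV profile positive for VGAT, GAD and synapsin over at least two neighboring sections, touching GABA-A receptor α1 in one of them.

For the pilot, I'll view only the presynaptic stains and cell outlines while flagging about 100 somatic and 100 dendritic PV/VGAT contacts on pyramidal cells. Afterward I'll uncover gephyrin and α1 and work out four miss rates, one per marker per compartment, since α1 could be patchy too. Deliberately misaligned channels will tell me how many matches are luck.

I'll order the three additional antibodies today and cut the pilot ribbon first.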